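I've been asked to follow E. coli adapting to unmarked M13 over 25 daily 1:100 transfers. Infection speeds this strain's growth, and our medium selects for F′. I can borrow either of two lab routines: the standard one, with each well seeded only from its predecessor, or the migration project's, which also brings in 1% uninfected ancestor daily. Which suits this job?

The obvious worry is losing the receptor plasmid, but the medium takes care of that.

What nothing enforces is the handing down of the infection itself. When a dispensable element sometimes misses a daughter cell, repeated regrowth gives the empty lineages many chances to accumulate. That is probably why M13 can disappear from most closed populations despite helping them grow. Since fast growth can outlast it, the standard routine could leave me describing adaptation to a phage that had long gone.

I'll take the migration routine, as that small influx can keep the phage going, probably by offering fresh hosts. Each well gets 196 µl of medium, 2 µl of the previous culture and 2 µl of ancestor diluted 1:100, assuming similar overnight densities. The ancestor must come fresh from frozen stock, and controls get it too, since it adds gene flow. At every fifth passage I'll spot each well's filtrate on an ancestral lawn, and run phage PCR on any negative populations.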